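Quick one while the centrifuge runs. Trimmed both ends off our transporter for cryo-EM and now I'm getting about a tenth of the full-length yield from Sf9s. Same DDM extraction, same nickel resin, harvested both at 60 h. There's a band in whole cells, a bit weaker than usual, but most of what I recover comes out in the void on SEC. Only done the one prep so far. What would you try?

My best bet is that the truncation has destabilized the protein, since expression is only slightly down but most of it aggregates. I'd repeat once at small scale beside full-length, blotting whole cells, the DDM supernatant and pellet after ultracentrifugation, and the nickel flow-through.

- If it stays in the pellet, suspect misfolding from cutting too far. Make each single-end truncation to find the culprit, and restore 5 to 10 residues at a time, checking an AlphaFold model for clipped helices or terminal contacts. If a cut sits at the cytoplasmic end of a transmembrane helix, put back any flanking lysines or arginines, which may help anchor it. Harvesting at 48 h may also help.
- If it extracts but then aggregates, it is probably unstable in detergent. Try 1% DDM with 0.1 to 0.2% CHS, or LMNG with CHS, adding 10% glycerol and a known inhibitor or substrate throughout. Keep it cold and run SEC the same day with minimal concentration.
- If it is in the flow-through, the tag may now be too close to the micelle. Add a linker or move it to the other end, though this alone wouldn't explain the void peak.

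If you have a GFP fusion, FSEC on crude extracts will screen these conditions in a day. Should nothing rescue it, put full-length on grids, since disordered tails often do little harm in cryo-EM, or insert protease sites and trim after purification.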